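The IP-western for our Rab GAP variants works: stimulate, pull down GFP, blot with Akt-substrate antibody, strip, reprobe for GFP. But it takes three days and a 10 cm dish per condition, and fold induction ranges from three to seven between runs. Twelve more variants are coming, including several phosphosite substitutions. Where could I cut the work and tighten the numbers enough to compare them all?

I'd drop the strip and reprobe and read both signals on one blot with two-colour fluorescence, using rabbit Akt-substrate antibody and mouse anti-GFP. Stripping loses protein unevenly and ECL saturates easily, so both could be adding scatter. Use low-fluorescence PVDF or nitrocellulose, put phospho in the 800 channel, and check linearity once with a dilution series.

Scale down to one well of a six-well plate per condition. Lyse in about 200 microlitres with phosphatase inhibitors, capture on 10 microlitres of GFP nanobody magnetic bead slurry for an hour at 4°C, wash three times and elute in sample buffer. With an overnight primary, you'll have data the day after lysis. Pilot this with wild type, and move to 6 cm dishes if the signal is thin.

Much of your spread probably comes from dividing by a faint basal band. Instead, express each phospho/GFP ratio relative to stimulated wild type on the same gel, reporting basal and stimulated values separately. Keep confluence and starvation constant, and stagger a saturating stimulus so every well gets the same time, such as 100 nM insulin for 15 minutes if that's your agonist. Run three or four independent experiments, shuffling variants between gels, and analyse log ratios with experiment as a blocking factor. A large batch of stimulated wild-type eluate, frozen in aliquots, makes a useful check on blot variation.

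The motif antibody sees some sites much better than others, so a substitution can remove a real site with little change in signal. If this is TBC1D4 or TBC1D1, it mainly reports Thr642 or Thr596, respectively. It can also detect sites lacking the arginine at minus five, so if your stimulus phosphorylates several basic sites, removing the band may take a combined mutant. Confirm important mutants with site-specific antibodies, which may also work directly on lysates and spare you the IP.

If you expect many more variants or dose responses, a sandwich ELISA with GFP capture and phospho detection is worth developing, though it also counts phosphorylated binding partners. For twelve, I'd stay with blots.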